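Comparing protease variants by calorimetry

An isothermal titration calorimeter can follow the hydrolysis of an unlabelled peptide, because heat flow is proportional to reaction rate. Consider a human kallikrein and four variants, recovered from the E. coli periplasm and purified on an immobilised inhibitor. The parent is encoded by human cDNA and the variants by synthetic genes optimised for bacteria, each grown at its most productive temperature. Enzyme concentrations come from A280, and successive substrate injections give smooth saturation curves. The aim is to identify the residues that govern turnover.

Begin by placing every variant in the same coding background as the parent, so that all can be expressed at one temperature. Only the mutated codons should differ. For disulphide-rich enzymes, gene version and growth temperature can change the apparent kcat of one protein severalfold. Imperfect molecules may still bind an inhibitor column and absorb at 280 nm. However accurately the calorimeter measures Vmax, an error in the amount of working enzyme passes straight into kcat.

With the genes matched, proceed as follows.

1. Purify the parent from cultures at 30 °C and 37 °C, and select by activity per milligram. The higher yield may give the poorer enzyme. A non-optimised gene at 30 °C is a sensible first trial, although no combination is always best.
2. Fix that temperature, the strain, the induction and the purification. If a variant yields too little to fill the cell, increase the culture volume.
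3. Make independent preparations and use their spread to judge differences. Repeated runs from one stock cannot reveal preparation quality.
4. Titrate active sites if a titrant is available. Use kcat = Vmax/[active sites], and state the active fraction, [active sites]/[total enzyme].
5. Convert heat flow to rate by dividing by cell volume and molar reaction enthalpy. If high substrate inhibits, fit v = Vmax/(1 + Km/[S] + [S]/Ki). Favour kcat/Km when Km nears Ki or the highest concentration reached.
6. Remake the parent and any important variant together under a second condition, and confirm that their ratio holds.

The curves already collected give apparent constants in which mutation and production history are confounded, even where the gap is threefold. Report them that way, without numerical correction. The supporting evidence comes from a single enzyme, and misfolding is an inferred explanation, so use steps 1 and 4 to see how the kallikrein behaves.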